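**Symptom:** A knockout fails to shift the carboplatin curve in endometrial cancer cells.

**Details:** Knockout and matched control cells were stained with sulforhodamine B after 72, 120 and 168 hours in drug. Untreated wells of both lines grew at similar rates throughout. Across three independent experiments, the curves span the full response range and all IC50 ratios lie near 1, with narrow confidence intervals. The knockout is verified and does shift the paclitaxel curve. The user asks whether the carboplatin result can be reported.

**Assessment:** Matching carboplatin curves deserve suspicion when the only measurement comes at about three days. The drug acts slowly, and a protein stain at that stage may count arrested, dying cells together with survivors. Considerable resistance can then go unnoticed, however well replicates agree and whatever paclitaxel does.

Here, exposure also ran for five and seven days, and the curves stayed together. The untreated cells were still growing, and the doses covered the response, so those later measurements are interpretable. The conclusion does not depend on an early reading, and there is no fault to correct.

**Action:** Finish the ordinary analysis with the existing plates. Express each line's signal relative to its untreated wells at the same time. Tabulate IC50(knockout)/IC50(control) by duration, with confidence limits calculated from the log ratios of the separate experiments. No further extension is needed.

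**Suggested wording:** "The knockout had no detectable effect on carboplatin sensitivity after 72, 120 or 168 hours of exposure." Present the paclitaxel shift alongside it, labeled with its own treatment time.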